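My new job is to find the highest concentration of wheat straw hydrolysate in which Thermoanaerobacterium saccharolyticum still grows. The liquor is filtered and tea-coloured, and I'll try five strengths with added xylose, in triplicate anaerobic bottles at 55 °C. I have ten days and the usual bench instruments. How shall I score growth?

I'd normally reach for turbidity, but the material around my target absorbs light too. Two contributions in one channel arrive as one number, and either can move it. It's the difficulty with resilin, an elastic insect protein whose blue fluorescence is hard to separate from that of adjacent cuticle.

My cuticle is the liquor. The strongest mixtures will have the most colour to lose and probably the fewest cells, so any fading could make me set the limit too low.

Clostridium thermocellum can lighten poplar hydrolysate enough to give negative OD600 against incubated sterile medium, which means that flat traces can hide modest growth. I can only suspect that of my organism. I'll read every bottle against water at inoculation and daily, spin the sample, and subtract its own supernatant reading at matching dilution. Comparing those supernatants with sterile medium of equal strength should show whether colour is lost. At the first strength that looks flat, I'll count cells before reporting no growth within ten days.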